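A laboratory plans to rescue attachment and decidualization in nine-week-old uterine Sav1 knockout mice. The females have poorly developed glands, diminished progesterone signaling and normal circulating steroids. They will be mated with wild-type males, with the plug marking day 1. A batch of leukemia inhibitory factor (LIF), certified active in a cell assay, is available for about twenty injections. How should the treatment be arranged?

Inactive protein is the usual worry, but the cell assay covers that.

The subtler issue is that the obvious template, the natural day 4 pulse, comes from animals with no defect. A weakened process may reach the same destination later, and until it does, it is indistinguishable from a broken one. Sulfonamide-resistant bacteria illustrate this: they grow so slowly under the drug that plates read at the customary two days suggest there are none.

In these mice, the laggard is progesterone priming. LIF given before it is complete would be wasted, and the defect would be judged untreatable.

The uterus in this line becomes receptive about a day late, so LIF that fails on day 4 restores attachment on day 5. Inject 50 µg intraperitoneally at 09:00 on day 5 and score with blue dye on day 6, including vehicle-treated mutants because some implant unaided.

Normal site numbers can conceal poor decidualization, so reserve protein for induced diapause in both genotypes. Ovariectomize on the morning of day 4 and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10, then check on days 11 and 13 that the longer priming has brought decidual markers to control levels.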